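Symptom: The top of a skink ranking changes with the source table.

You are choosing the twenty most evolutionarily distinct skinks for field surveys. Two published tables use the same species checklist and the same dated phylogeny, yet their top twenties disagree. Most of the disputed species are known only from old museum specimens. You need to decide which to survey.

Likely cause: Unsequenced species received imputed scores. Averaging a genus or family typically overshoots by roughly two fifths, while dividing up relatives' scores can nearly halve the value. Hybrids can also miss, even where tree-derived scores remain sound.

Fix: Flag imputed entries throughout both tables. Sample complete dated trees with unsequenced skinks constrained by taxonomy, recalculate distinctiveness, and rank the medians. Failing that, leave those skinks unresolved unless independent divergence dates settle their places.

Check: Reports of these biases conflict, so plot each table against your recalculation, marking the imputed entries.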